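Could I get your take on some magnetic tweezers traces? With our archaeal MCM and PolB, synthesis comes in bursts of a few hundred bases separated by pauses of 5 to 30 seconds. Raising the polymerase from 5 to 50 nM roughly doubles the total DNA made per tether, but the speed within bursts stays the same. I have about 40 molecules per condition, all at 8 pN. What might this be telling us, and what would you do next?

Your bursts may end when PolB leaves, with pauses reflecting the wait for a replacement, or PolB may stay bound and restart. Unchanged speed fits one polymerase working at a time. Getting only twice the DNA from tenfold more enzyme suggests another limiting step, such as MCM stalling.

- Start by comparing pause durations, burst lengths and total active time, bootstrapping by molecule. Shorter pauses support rebinding, while longer bursts suggest stabilisation or unresolved exchange.
- Add 1.5, 15 and 150 nM PolB and plot restart rate against concentration. A plateau would expose that second step.
- Wash out free PolB mid-run. Continued bursting would mean it is retained. If so, add back 50 nM active or catalytically dead, exonuclease-deficient PolB. Shorter runs with dead enzyme suggest exchange, while equal lengthening suggests extra PolB stabilises the fork, perhaps by binding MCM.
- Then try 5 and 12 pN, since force-sensitive pauses could implicate unwinding.

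Check for drift during pauses too, though single- and double-stranded DNA have similar extensions near 8 pN, which can hide uncoupled unwinding.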